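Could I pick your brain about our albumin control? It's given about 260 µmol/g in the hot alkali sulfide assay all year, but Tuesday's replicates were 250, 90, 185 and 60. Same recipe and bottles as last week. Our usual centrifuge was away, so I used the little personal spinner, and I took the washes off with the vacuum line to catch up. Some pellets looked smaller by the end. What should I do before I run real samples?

You most likely lost zinc sulfide during the washes. A personal spinner often manages only about 2,000 × g, leaving loose pellets that a vacuum line easily takes. That fits the shrinking pellets and values scattering downward from normal. Hold the samples until you've repeated the control.

1. Use your usual centrifuge and settings, or borrow one that gives about 10,000 to 15,000 × g for 5 minutes. Point the hinges outward so you know where the pellets are.
2. Remove washes by pipette from the opposite wall, leaving the same small volume in every tube. Respin any disturbed pellet.
3. Run four to six albumin replicates with a blank and standards. Go ahead if they return to about 260 µmol/g with your usual spread.
4. Save the washes. If scatter persists, spin them hard, then rinse and develop any sediment. Blue color points to pellet loss. If there is none, check that pellets dissolve fully and tubes are capped immediately after adding acid.

If you're stuck with the spinner, try 15 minutes per spin and prove it on the control first. Repeat anything else from Tuesday, since the losses are too uneven to correct.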